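Evidence that a process is going well will overstate its success if there are still places for it to fail.

Malaria researchers often count parasite cysts in a mosquito's gut to estimate whether it will become infectious. But the parasites must still reach the salivary glands, and in hot conditions many never do, possibly because cysts are cleared or fail to burst. The gut count omits every loss that comes after it.

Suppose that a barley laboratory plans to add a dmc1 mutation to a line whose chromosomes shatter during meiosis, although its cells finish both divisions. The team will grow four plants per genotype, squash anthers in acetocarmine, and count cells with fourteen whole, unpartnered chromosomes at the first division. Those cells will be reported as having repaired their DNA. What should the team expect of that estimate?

Here too, the tally precedes a hurdle. Whole-looking chromosomes are the gut cysts, and staying whole when their two copies, the sister chromatids, separate is arrival at the glands. The resemblance is one of logic: this damage may already exist, unseen. In Arabidopsis, the cohesion between sisters probably holds broken pieces in place. The barley estimate may therefore be too high, by an amount that needs measuring.

The team should judge repair at anaphase II to early telophase II, when sisters have separated. That means about 50 or more cells each from wild type, both single mutants and the double. A rise in fragmentation between divisions beyond that in dmc1 would suggest hidden damage. Real rescue should leave fragmentation and seed set near dmc1 levels, in plants shown to make breaks.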